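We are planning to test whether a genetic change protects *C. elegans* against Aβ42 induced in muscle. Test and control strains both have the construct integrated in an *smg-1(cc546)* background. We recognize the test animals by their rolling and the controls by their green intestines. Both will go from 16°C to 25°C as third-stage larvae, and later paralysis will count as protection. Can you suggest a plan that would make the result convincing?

Your test animals roll and your controls don't. Strains marked with *rol-6* take longer to paralyze than intestinal GFP strains bearing the same construct, an unexplained pattern known only from practical experience. Your criterion could be met even if the genetic change does nothing.

Use a control with the test strain's marker, and run them together in several assays. Check expression by immunoblot a day after the shift, using 20 μg per lane, the 6E10 antibody and whole-lane signal relative to total protein. Unequal Aβ leaves the comparison confounded. Then look for an effect in the same direction in an independent pair with the other marker.

If matching would require rebuilding, first score and blot existing Roller and GFP strains that have the same construct and lack your genetic change. With similar Aβ and no gap, you can reasonably keep using those strains. If a gap follows Aβ levels, select lines matched for expression as well as marker. If Rollers lag despite equal Aβ, build the matched control before reporting protection.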